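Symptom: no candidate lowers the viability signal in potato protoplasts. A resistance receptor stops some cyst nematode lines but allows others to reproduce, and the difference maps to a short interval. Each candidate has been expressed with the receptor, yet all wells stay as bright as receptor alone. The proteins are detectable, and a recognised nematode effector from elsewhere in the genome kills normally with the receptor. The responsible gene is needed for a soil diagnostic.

Possible cause: The interval may encode a suppressor. An effector common to all lines is invisible to mapping, and a protein that dampens the response to it does nothing visible when that effector is left out.

Check: See whether reproducing lines carry and express the intact effector. Keep all candidates with protein or expression differences.

Fix: Transfect receptor, effector and candidate together, testing alleles from both reproducing and blocked lines. Call this signal S. In the same preparation, measure receptor alone (B) and receptor with effector (D), and repeat the pairs and receptor-free controls. Use one effector dose throughout, with neutral DNA filling any gaps. Score protection as (S − D)/(B − D).

Interpretation: Suppression fits when the reproducing line's allele gives at least partial protection, its counterpart gives none, and both leave the baseline alone. How often this explains such loci is unknown, so verify that the alleles predict reproduction across your lines.

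Prevention: Include the three-component wells beside the pairs in every first screen of an unexplained locus.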